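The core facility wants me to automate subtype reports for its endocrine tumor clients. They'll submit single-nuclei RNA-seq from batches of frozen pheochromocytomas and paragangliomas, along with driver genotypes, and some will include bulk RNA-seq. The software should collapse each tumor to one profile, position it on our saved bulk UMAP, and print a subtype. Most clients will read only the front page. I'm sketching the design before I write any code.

If I hard-code a sum over all nuclei, most reports will be fine, but normal nuclei will sometimes steer a tumor away from where its bulk sample sits. Summing just the neoplastic nuclei corrects that, despite our reference being whole tissue. Labs haven't all seen the same thing, so the comparison belongs in every run.

The first module will label neoplastic nuclei from markers and require support from inferred copy number. The second will write two count matrices, all-nuclei and neoplastic-only. Each will pass separately through quantile normalization to the reference, subtraction of genotype-adjusted platform offsets, imputation of missing map genes, mean-centering and `umap_transform`. Nearby bulk samples will supply provisional calls.

The reporting logic matters most. When bulk is supplied, the code will calculate subtype agreement and correlation for both matrices and report from the better one across tumors, keeping all nuclei in a tie. Otherwise, it will print a subtype only when the two concur. Conflicts will read "uncertain" on the front page, with normal cell composition and subtype markers attached for review.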